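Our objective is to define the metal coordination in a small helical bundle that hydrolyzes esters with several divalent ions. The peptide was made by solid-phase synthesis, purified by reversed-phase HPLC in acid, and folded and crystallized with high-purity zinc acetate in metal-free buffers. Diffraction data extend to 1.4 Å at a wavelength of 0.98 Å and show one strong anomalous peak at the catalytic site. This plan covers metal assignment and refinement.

The site will be modeled as zinc. Fluorescence and measurements across the zinc edge are warranted when a protein may retain metal from the cells that produced it, since manganese can pass for zinc in refinement. This peptide was chemically synthesized and first folded with zinc alone, so there is no host metal to retain. We will place zinc on the anomalous peak, refine with zinc scattering factors, and expect any Zn–O bonds near 2.0–2.1 Å. Acceptance requires flat residual density and a B-factor resembling those of the ligands, with occupancy refined if necessary.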